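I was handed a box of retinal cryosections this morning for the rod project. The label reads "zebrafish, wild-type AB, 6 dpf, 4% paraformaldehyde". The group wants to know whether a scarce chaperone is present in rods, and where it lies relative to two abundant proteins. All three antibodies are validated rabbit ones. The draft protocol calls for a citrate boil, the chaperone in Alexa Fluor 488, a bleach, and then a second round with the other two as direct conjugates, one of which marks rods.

The usual approach is to boil, stain in green, and read green rods as expression. Its flaw appears in reporter fish, where YFP can outlast both boiling and borohydride and supply the entire rod signal. Labs differ on this, so with such a line I would check unstained sections before and after treatment. These fish are wild-type AB, however. They make no fluorescent protein, so 488 is available and I can follow the draft.

1. I will heat the slides for 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, then cool and block them.
2. I will stain the chaperone first because it is the weakest target, using the 488 secondary and DAPI. An adjacent section will get everything except the primary.
3. I will image both at the same exposure and save the field positions. The control will show how much green comes from autofluorescence or the secondary.
4. I will bleach with lithium borohydride at 1–2 mg/ml for 30 minutes under white light, then wash well.
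5. I will revisit those fields at the original settings. Alexa Fluor 488 may only be reduced by this treatment, so I need to see any carryover before putting another dye in that channel.
6. I will apply the two conjugated primaries. There will be no secondary in this round, because it would also bind rabbit antibody left from the first. Any Alexa Fluor 555 label belongs here at the end, since it resists borohydride.
7. I will image again and align the rounds on DAPI, which persists.

If first-round green signal falls within the cells marked as rods and is missing without the primary, I will report the chaperone as present in rods. These slides need neither a reserved channel nor a reporter test.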